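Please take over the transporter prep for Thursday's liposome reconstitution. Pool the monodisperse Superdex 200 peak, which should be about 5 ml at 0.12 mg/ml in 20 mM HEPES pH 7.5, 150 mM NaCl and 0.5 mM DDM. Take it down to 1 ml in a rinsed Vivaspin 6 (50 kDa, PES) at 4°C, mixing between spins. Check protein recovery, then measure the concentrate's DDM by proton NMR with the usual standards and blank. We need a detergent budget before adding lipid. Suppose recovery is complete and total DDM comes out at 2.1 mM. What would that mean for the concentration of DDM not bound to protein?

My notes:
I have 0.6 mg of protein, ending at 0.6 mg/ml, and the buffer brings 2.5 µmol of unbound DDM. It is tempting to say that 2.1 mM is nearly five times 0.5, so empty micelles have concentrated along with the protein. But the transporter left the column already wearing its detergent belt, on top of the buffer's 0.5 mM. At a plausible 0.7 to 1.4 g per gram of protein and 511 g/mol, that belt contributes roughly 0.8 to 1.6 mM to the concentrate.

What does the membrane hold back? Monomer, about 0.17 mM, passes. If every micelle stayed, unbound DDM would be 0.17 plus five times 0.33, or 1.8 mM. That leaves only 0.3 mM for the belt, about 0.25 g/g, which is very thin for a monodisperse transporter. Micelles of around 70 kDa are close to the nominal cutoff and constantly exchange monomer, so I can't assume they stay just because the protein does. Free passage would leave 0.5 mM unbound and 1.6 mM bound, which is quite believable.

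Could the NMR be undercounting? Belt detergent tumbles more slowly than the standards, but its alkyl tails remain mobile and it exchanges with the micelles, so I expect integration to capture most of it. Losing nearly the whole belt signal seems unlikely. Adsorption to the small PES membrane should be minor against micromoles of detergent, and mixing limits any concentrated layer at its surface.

What remains is to choose between free passage and partial retention, and the total fits both. No argument from micelle size will decide it, so I have to rely on what has been measured experimentally. A 50 kDa PES Vivaspin generally leaves dilute DDM at its starting concentration. That doesn't carry over to other devices, since the 30 kDa version and 50 kDa regenerated cellulose both concentrate it appreciably. Those observations are limited and come from protein-free buffer, but at 0.6 mg/ml with no lipid I have little reason to expect fouling.

My reading is that unbound DDM is probably unchanged at about 0.5 mM, and the remaining 1.6 mM is belt, about 1.4 g per gram of transporter. Treating the rise as empty micelles would risk overestimating free detergent and adding too little before the lipid. I'll budget 2.1 µmol in total on that split, and run the pooled filtrate alongside the concentrate. Finding 4 ml at about 0.5 mM would account for 2.0 of the original 2.5 µmol and confirm it.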